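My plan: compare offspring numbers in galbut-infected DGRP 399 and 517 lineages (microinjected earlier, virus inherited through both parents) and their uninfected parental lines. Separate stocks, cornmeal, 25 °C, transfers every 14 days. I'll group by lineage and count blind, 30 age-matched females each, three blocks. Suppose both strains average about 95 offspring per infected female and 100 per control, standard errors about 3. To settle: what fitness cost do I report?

Start with what your numbers can resolve. The difference is 5 offspring per 100, and two independent means with standard errors of 3 give it a standard error of about 4.2. Within each strain, that is a 5% reduction with a 95% interval running roughly from a 3% benefit to a 13% cost. If the strains are independent and share one effect, pooling brings the standard error to about 3, and the interval runs roughly from a 1% benefit to an 11% cost. Both include zero.

The main biological concern is that your infected and control flies have lived as separate stocks. Founding a lineage from injected flies, and then maintaining it apart, can introduce differences in genotype, microbiota or larval crowding. DGRP lines are highly inbred and your husbandry is matched, so a large difference hiding a severe viral cost in both strains is unlikely. A few percent is plausible, however, and counting more females from the same stocks would not remove it. That limits how firmly you can attribute a small gap to the virus, without undermining the finding that the gap is small.

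Loss of infection could also dilute a cost, but a large share of the flies would have to be virus-free. Efficient inheritance through both parents makes that unlikely, and RT-qPCR on a sample of infected and control flies would confirm their status.

I would report that infected lineages produced an estimated 5% fewer offspring, with a pooled 95% interval of roughly 11% fewer to 1% more, and that no fitness cost was clearly detected under these conditions. Give the two strain estimates alongside it, and take the final intervals from a model that accounts for block and lineage. Your data would argue against a large reduction in offspring production, while remaining compatible with either no cost or a modest one.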